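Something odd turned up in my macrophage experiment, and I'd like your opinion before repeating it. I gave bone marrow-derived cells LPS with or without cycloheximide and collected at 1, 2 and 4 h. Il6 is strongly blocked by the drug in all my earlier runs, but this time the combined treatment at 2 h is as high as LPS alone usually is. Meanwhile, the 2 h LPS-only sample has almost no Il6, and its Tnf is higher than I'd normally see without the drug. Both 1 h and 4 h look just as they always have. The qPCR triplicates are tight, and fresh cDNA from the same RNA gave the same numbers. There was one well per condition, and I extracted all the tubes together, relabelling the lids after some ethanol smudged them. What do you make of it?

The two 2 h tubes were almost certainly swapped, most likely during relabelling. Cycloheximide blocks Il6 but superinduces Tnf, so your "LPS-only" sample looks just like a combined treatment, and vice versa. Adding the drug to the wrong well would give the same result. Tight triplicates and fresh cDNA can't exclude either mistake, since both would have happened before reverse transcription.

For a quick check, run Nfkbia or Fos and Il12b on your existing cDNA, with the 1 h and 4 h samples for comparison. If the identities are reversed, the "LPS-only" tube will have much more Nfkbia or Fos and little Il12b. Look for traces of the original labels too.

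Even if that confirms it, I'd exclude the 2 h pair from your figures and record why, because reassigning samples by their results is circular. The 1 h and 4 h data can stay.

Repeat with your usual doses and timing, using two or three wells per condition and including untreated and drug-only wells. Number the tubes on both lid and side with an ethanol-resistant marker, and tick off each drug addition on a plate map. I'd only look for a biological explanation if the reversal recurs in independent wells.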